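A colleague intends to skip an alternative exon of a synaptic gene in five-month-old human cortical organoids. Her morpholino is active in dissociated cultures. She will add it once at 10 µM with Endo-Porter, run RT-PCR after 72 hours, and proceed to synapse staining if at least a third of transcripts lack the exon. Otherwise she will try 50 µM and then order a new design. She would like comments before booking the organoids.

The 72-hour result could condemn a usable oligo, and the fallback could damage the neurons she wants to study. In day 180 human retinal organoids, skipping of PROM1 exon 4 climbs for four weeks, while concentrations of 25 µM and above bring increasing toxicity in retinal organoids. The same slow course is not established for cortical tissue, but she should check for it before changing anything.

I suggest starting with 10 µM morpholino and 6 µM Endo-Porter. One group should be dosed weekly, and another dosed once and washed thoroughly at 48 hours. Both need matched control morpholino and feeding, with replicate RT-PCR at weeks 1 and 4. Lactate dehydrogenase release, compared with untreated organoids, will help reveal injury.

If week 1 skipping suffices, she can stain whenever the phenotype allows. If skipping grows after washout, she can wait and redose as needed. If only weekly treatment works, she should continue it, although that would not explain why. She should revisit design or delivery if neither group beats control by week 4.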